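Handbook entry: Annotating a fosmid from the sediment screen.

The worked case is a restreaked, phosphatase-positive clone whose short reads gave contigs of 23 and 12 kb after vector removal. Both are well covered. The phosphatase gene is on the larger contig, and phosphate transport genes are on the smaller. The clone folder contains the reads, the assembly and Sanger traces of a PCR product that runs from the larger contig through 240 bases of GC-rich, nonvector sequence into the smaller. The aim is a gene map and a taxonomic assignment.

Merge the contigs using the Sanger sequence and annotate the result as one insert.

Two contigs call for more work when nothing connects them. In that case, the fosmid might carry two independent fragments alternating with two vector copies, an arrangement that disappears when short reads are assembled and vector is stripped out. Here, a sequenced product already passes from one contig into the other without meeting vector, so the break is an ordinary assembly gap.

1. Align the traces to both contig ends. The overlaps establish the order and orientation of the pieces and show exactly where the missing bases belong.

2. Add the 240 bases and save one sequence of about 35 kb. Use the trace qualities to settle ambiguous calls, because an error in the patch could create a false frameshift.

3. Map the short reads back to the merged sequence to correct any remaining base errors. Thin coverage over the patch is unsurprising, since GC-rich DNA is often underrepresented in short-read libraries.

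4. Predict genes on the merged sequence. A reading frame crossing the former gap may have been split or missed earlier. Mark incomplete genes at the two outer ends as partial, because cloning can cut through a gene.

5. Assign taxonomy using evidence from the whole insert. Agreement among many genes is more dependable than the best database match for the phosphatase alone.

6. Draw the phosphatase and transport genes on one map, with their actual spacing. Describe the phosphatase as the candidate for the activity until subcloning or expression tests it, since position does not establish function.

7. Record that the gap was closed by PCR and Sanger sequencing, and archive the traces so that others can inspect the join. This clone needs no additional long-read run or digest to justify merging its contigs.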